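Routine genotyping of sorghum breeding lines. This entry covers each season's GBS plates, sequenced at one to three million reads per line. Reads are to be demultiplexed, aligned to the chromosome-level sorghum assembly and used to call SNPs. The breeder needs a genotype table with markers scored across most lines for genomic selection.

1. Confirm the assembly version, so that coordinates agree between seasons. Shared tags can go missing when plant GBS loci are merged de novo with cstacks, and near-identical tags in a tag reference hide SNPs. Here the genome defines the loci, so there is no call for a second ustacks round or for tag collapsing.
2. Demultiplex the reads and trim adapters and poor bases, since these interfere with alignment.
3. Align each line with BWA-MEM or Bowtie 2, and exclude reads with low mapping quality, because ambiguous placements produce false variants.
4. Skip duplicate removal by position. GBS reads begin at restriction sites, so independent molecules share coordinates.
5. Call SNPs jointly across lines, which distinguishes a reference genotype from an absence of data.
6. Filter on depth, missingness and allele frequency to remove poorly supported markers. Inspect highly heterozygous sites, as these should be rare in inbred lines.
7. Pass the filtered table to the breeder for genomic selection as usual.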